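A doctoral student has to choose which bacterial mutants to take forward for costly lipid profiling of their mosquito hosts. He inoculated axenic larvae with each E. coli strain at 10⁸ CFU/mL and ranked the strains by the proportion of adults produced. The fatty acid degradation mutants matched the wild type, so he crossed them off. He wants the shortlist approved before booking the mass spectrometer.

This shortlist could discard the very mutants worth profiling. So many broth-fed cells probably provide nutrients that conceal a missing pathway, and a more sensitive instrument would leave that supply intact. Before booking, he should rerun mutants and parent, washed, at about 10³ and 10⁸ CFU/mL, checking that the parent succeeds at both. The dilute cells must rely on the larval diet. He should shortlist strains that yield fewer adults there while reaching normal counts in water and fourth instars, and drop a strain only if its low-dose confidence interval excludes a meaningful loss.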